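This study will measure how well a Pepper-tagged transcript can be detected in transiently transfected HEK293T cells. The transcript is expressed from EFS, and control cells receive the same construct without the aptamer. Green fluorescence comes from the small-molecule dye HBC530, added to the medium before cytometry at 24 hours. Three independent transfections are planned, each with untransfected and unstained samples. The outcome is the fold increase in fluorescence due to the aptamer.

We will retain EFS and compare the two groups directly. Promoter strength threatens the negative control when a reporter protein must be continually destroyed to stay dark. That applies to tDeg fusions protected by the RNA also called Pepper, for which EFS can produce more protein than cells apparently clear. Our signal comes from a dye that fluoresces when its aptamer holds it rigid. There is no reporter protein to accumulate and no degradation step to overload, so a search for a weaker promoter is unnecessary.

All stained samples will receive the same dye concentration and incubation time, and will be acquired with identical settings. We will gate on live single cells. For each transfection, we will divide mean fluorescence with the aptamer by mean fluorescence of the stained control lacking it.

The primary ratio will be calculated without autofluorescence subtraction. Unstained and stained untransfected cells will show how much background comes from the cells and the dye. We will report all three ratios, their geometric mean and their range.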